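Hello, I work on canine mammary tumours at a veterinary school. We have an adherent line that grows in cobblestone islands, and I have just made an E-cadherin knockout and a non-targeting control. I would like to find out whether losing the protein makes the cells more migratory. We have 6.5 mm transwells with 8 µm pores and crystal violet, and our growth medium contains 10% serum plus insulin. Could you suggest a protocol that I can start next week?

The standard recipe is to starve cells in the flask, trypsinise them and load them straight over serum, but that dismantles the very junctions you want to test. Your controls could slip through as single cells before E-cadherin has anything to hold, making them look like knockouts. Have them form a connected layer on the membrane first.

1. Run a pilot with the control line. Try several densities around 120,000 cells/cm² and settling times of 12 and 24 hours without serum. Choose a condition that leaves the cells viable, with E-cadherin along shared borders. This approach rests on a different protein in melanoma, and your dog cells may not build junctions when starved.

2. For the experiment, detach both lines, wash out the serum and resuspend them in serum-free medium. Leave out your insulin supplement, and any IGF1, because they can suppress junction formation.

3. Seed at the chosen density. Your membranes are about 0.33 cm², so 120,000 cells/cm² comes to about 40,000 cells. Add them in 100–200 µL.

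4. Put 600 µL of serum-free medium underneath and leave them for 12 hours, or the time your pilot favoured. This replaces flask starvation and, with dense seeding, is what makes the comparison meaningful.

5. Fix spare inserts at that point to confirm junctions and count cells that have already crossed.

6. Carry the others, undisturbed, to wells containing 10% serum. The upper medium stays serum-free.

7. Fix after about 6 hours if the line is fast, or 10–24 hours if it is slow. Swab the top, stain and count the underside. Divide knockout by control within each experiment.

Finally, run both lines dense and sparse, with and without settling, matching total starvation time. If contacts provide the restraint, sparse or unsettled controls should move towards knockout levels. Believe a negative result only if the controls had junctions.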